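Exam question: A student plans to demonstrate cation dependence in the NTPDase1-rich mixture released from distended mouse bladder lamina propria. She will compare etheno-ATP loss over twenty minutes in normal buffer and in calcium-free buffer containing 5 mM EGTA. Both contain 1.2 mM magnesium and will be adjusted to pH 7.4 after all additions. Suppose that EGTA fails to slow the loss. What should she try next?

Model answer: A pH shift from the chelator can be dismissed, because both buffers are adjusted last.

Her design lets one reaction, and one familiar enzyme, speak for a whole pathway. Yet consecutive reactions in a mixture may have different catalysts and react oppositely to the same treatment. By scoring only ATP loss, she could declare calcium irrelevant while missing a complete halt at ADP.

With magnesium retained, EGTA can hasten ATP hydrolysis in this preparation and prevent ADP hydrolysis, causing ADP to accumulate. This is unexplained and not seen consistently across laboratories, so she should test it directly.

She should assay 2 µM etheno-ATP and etheno-ADP separately, using identically washed enzyme in both ions, calcium alone, magnesium with EGTA, and EGTA with neither ion. EGTA plus 5 mM EDTA provides the negative control. She should compare hour-long curves for each substrate, and then add calcium back, since EGTA also binds trace metals.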